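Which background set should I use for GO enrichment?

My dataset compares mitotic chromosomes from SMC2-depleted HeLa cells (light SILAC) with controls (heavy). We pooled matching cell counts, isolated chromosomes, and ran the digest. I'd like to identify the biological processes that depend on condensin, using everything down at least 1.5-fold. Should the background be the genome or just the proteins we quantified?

Use the quantified proteins, but look at your raw core histone ratios first, because the hit list itself may be wrong. Without condensin, chromosomes seem less able to withstand purification. When cells are pooled beforehand, the depleted side can come through at about half strength. That carries unchanged chromatin proteins past your cutoff, and GO will simply report chromatin.

If the histones are low, don't count on dividing by H4. Proteins that merely co-purify may never have dropped, and they would now appear to rise. Redo the samples this way:

1. Prepare light and heavy chromosomes in separate tubes, pooling about three preparations each.
2. Quantify their DNA with PicoGreen while they are still free of SDS.
3. Mix the same DNA mass from each.
4. Verify histone ratios near one, then apply your cutoff to R_protein/R_H4, where R means light/heavy.

The evidence is limited to one chicken line, so test it in HeLa. Less DNA per mitotic cell with unaltered nucleosome ladders suggests a recovery problem. Image your main hits too, since lost chromosomes go unmeasured.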